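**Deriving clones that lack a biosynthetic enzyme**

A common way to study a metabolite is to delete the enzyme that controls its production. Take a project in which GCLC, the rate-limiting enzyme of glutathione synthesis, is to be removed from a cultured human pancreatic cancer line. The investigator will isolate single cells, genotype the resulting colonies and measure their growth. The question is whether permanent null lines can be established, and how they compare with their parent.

A quick attempt that recovered no null colonies would wrongly suggest that such lines cannot be made. They can, given the right medium. In lines such as MiaPaCa-2 and Capan-2, most unsupplemented GCLC knockouts die within three to four days. Roughly half of this death requires caspases, consistent with apoptosis, and the remainder is unexplained. Ferroptosis makes no detectable contribution. Vitamin E, which protects xCT and GPX4 knockouts, fails here, as does N-acetylcysteine.

Begin by supplementing DMEM containing 7.5% FBS with 3 mM reduced glutathione, dissolved in water just before use, and 100 µM β-mercaptoethanol. This pairing largely prevents death. Twenty-four hours after CRISPR transfection, sort single transfected cells into it and culture them at 37 °C under 5% CO2. Continue both additives throughout expansion, and identify null clones by immunoblot and sequencing. Expect them to grow more slowly than the parent and to remain depleted of intracellular glutathione.

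Next, assess clonal growth. Seed 1,000–3,000 cells in each 60 mm dish and stain with 5% Giemsa on days 10 and 17. A brief growth curve is no substitute, because glutathione on its own sustains four days of growth while producing almost no colonies.

Finally, because results differ between laboratories, examine how the new line responds to withdrawal. Divide washed cells among plain medium, the supplemented medium and medium with only 10 µM vitamin E, then stain with propidium iodide after 72–96 hours. A ferroptosis-prone control, such as an xCT knockout, shows whether the vitamin is effective. A GCLC clone that vitamin E rescues should have lipid peroxidation confirmed with BODIPY C11 and receive ferroptosis protection. One that neither treatment rescues needs other media screened by colony formation.

The expected outcome is survival with the two thiols alone. On seeing it, adopt fresh glutathione plus β-mercaptoethanol as the line's permanent growth medium.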